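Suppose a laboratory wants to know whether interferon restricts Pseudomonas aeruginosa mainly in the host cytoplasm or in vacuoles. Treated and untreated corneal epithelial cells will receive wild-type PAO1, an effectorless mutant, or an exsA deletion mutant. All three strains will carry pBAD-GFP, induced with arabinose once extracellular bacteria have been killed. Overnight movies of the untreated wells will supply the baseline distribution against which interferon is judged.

The baseline depends on the label, so change that first. In PAO1, arabinose together with pBAD-GFP reduces effector secretion in broth. In corneal cells, fewer bacteria show cytoplasmic spread with this label than with GFP driven by a type III secretion system (T3SS) promoter. The exsA mutant remains in vacuoles, so labeling everything with pBAD-GFP is likely to compress the contrast on which the interferon comparison rests. Host death gives no warning, since wild type kills at a similar rate with either label.

Put the T3SS reporter in both wild type and the effectorless mutant, whose secretion apparatus is intact. The exsA mutant cannot switch the reporter on and can keep pBAD-GFP. Use the same label for a given strain with and without interferon.

A serviceable schedule begins with infection at a multiplicity of 10. At 3 hours, replace the medium with medium containing 200 µg/mL amikacin to kill extracellular bacteria and 0.8 µg/mL propidium iodide to mark dead cells. Between 3.5 and 3.75 hours, bring only the exsA wells to 1% arabinose. Image hourly from 4 to 20 hours and analyze only invaded cells. Bacteria with their T3SS off will be missed in reporter wells, which may inflate the apparent frequency of spread.

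If the design demands one label, test it beforehand. Grow plasmid-free, reporter and inducible-GFP wild type, each with and without arabinose, for 5 hours at 37°C in tryptic soy broth with 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA. Compare supernatant proteins on a gel, normalized to culture density. Score spread in matching infections using one GFP-independent stain that separates internal from external bacteria.

If a lower dose or different construct preserves both secretion and spread, it can serve for all strains. If either falls, keep the reporter and state the interferon results for those two strains as applying to T3SS-expressing bacteria.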